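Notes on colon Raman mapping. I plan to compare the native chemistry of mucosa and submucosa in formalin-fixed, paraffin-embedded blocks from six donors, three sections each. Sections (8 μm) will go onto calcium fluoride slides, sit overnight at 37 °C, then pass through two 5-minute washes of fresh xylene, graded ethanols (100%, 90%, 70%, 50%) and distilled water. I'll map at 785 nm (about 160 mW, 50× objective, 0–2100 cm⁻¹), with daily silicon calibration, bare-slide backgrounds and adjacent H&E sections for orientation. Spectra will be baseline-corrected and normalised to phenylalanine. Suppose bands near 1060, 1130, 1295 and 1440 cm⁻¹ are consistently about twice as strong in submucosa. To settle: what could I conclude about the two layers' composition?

Assigning bands near 1060, 1130, 1295 and 1440 cm⁻¹ to lipid works in fresh or frozen tissue, where long hydrocarbon chains belong to the specimen. These blocks have lost most of their free lipid to processing solvents and have been filled with paraffin, whose strongest bands in this range lie at those same four positions.

The dewaxing schedule comes from histology, where wax need only be cleared well enough for stains to penetrate. Raman mapping demands much more, because crystalline paraffin scatters strongly. Two short xylene washes are likely to leave a detectable residue, and retention depends on tissue structure, so collagenous submucosa and cellular mucosa need not clear equally. That difference would recur in every donor, unnoticed by bare-slide backgrounds, silicon calibration or H&E. Submucosal fat is a poor alternative explanation, since processed adipocytes are largely empty. Protein contributes near 1440 cm⁻¹, but would not readily double all four bands together.

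Normalisation adds a second difficulty. Collagen is relatively poor in phenylalanine, so equal amounts of wax could look stronger in submucosa simply because the denominator is smaller. This could account for a substantial part of a twofold ratio.

The likeliest reading is therefore more residual paraffin relative to phenylalanine in submucosa, which supports no conclusion about native lipid content. A spectrum of wax from the same blocks should be compared with the maps, looking for matching narrow peaks and companions near 1418 and 1463 cm⁻¹. Adjacent sections should be dewaxed for longer, or with hexane, to see whether the bands fall together. Once the remaining wax signal is fitted out, protein differences such as collagen bands near 855 and 938 cm⁻¹ can be interpreted cautiously. Comparing native lipids requires fresh or frozen tissue.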